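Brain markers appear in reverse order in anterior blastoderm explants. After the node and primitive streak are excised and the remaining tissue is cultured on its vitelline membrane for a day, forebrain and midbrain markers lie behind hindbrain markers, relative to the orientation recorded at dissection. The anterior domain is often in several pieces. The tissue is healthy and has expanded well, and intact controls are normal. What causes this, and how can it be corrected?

The likeliest cause is tissue movement. If the midline slot stays open, the neural plate halves fold separately, grow forwards, collide and protrude backwards into the gap, leaving correctly specified regions reversed and split.

Clear away yolk and saline, and push the cut edges together so that they heal. Then limit spreading by burning spots in the membrane all round the explant with a soldering iron at about 250°C. Find by trial a distance that keeps the slot shut without scorching tissue.

Compare with open explants. Label prospective forebrain and hindbrain with different dyes, mark anterior on the culture ring, and photograph every few hours and before fixation.

If the labels exchange positions but keep their expected markers, movement is the explanation, and simple rotation will show as the whole outline turning. If confinement is insufficient, try collagen or a non-adhesive support. Consider true respecification only if the labels stay in order while the markers reverse.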